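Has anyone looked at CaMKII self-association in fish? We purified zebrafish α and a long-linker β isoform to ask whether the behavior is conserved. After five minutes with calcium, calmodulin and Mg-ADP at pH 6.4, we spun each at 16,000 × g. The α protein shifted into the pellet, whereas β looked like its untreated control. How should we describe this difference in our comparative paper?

Hold off on calling β unable to cluster. Mammalian β forms clusters that largely escape that spin, probably because they are smaller or less compact, and yours may do likewise. Your α result shows that the reagents work, but cannot show that β clusters would have sedimented.

Clear both stocks for 45 min at 100,000 × g and 4 °C. Repeat your induction alongside pH 7.4 EGTA controls lacking calcium, calmodulin and ADP. Then centrifuge equal volumes for 30 min at 100,000 × g and 4 °C, keeping a parallel set at your original force. Express each pellet as a fraction of pellet plus supernatant, and give the induced and control fractions with their ratio. The controls account for free holoenzyme brought down by the harder spin. If they mostly sediment, inspect the stock and reduce the spin time.

A rise only at high speed would support slowly sedimenting β clusters. These conditions are not established for the fish protein, so let your own comparison of forces decide the wording.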